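Two flasks of the same adapted yeast differ only in their sugar, glucose or xylose. Moved into xylose with acetic acid, the glucose-fed cells can outpace their similarly fed parent strain, while the xylose-fed cells look unremarkable. Adaptation possibly improved a difficult changeover that the second flask never faces. More generally, removing a hardship can remove the occasion for an ability to show.

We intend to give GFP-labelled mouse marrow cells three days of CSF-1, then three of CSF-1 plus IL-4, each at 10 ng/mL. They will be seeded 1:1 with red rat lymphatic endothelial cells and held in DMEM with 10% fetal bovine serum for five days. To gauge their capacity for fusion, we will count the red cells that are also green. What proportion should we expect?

At no point do these cells meet any difficulty, so a capacity that depends on difficulty will be underrated. The parts match as follows.

- Xylose feeding, the easy route, matches continuous serum.
- The forced change of sugar matches the loss of serum.
- Superior sugar uptake matches hybrid formation.
- Discarding a good strain matches concluding that the marrow cells cannot fuse.

Expect under 2%. That figure comes from knowledge of these cells, as does the fact that serum-rich medium nearly abolishes their fusion. Withdrawal may act as a tissue stress signal, but no mechanism shared with yeast is implied.

Unlike the yeast remedy, this one leaves the preculture alone. Differentiate as planned and attach overnight in 10% serum. Then wash three times and substitute serum-free, low-glucose DMEM with 1% BSA, leaving some wells in serum as controls. Expect roughly a tenth to be double-positive after five days, and use imaging to separate true hybrids from engulfment.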